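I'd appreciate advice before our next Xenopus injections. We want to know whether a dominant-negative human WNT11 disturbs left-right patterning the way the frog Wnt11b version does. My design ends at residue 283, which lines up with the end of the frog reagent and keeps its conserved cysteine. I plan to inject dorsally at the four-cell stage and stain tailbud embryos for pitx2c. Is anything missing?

Add a construct ending at 271, plus neighbors if affordable, all without extra residues. Human 283 accumulates poorly, and removing 12 residues strengthens it, although the same cut weakens frog Wnt11b. Alignment therefore cannot choose your endpoint.

Give siblings equal mRNA doses, with full-length and frog inhibitor controls. Blot a shared epitope, normalize to loading, and compare with full-length protein. Choose a construct that accumulates well and increases absent pitx2c, counting bilateral expression separately because it suggests overactivation. Few endpoints have been tested, so let your comparison confirm 271.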